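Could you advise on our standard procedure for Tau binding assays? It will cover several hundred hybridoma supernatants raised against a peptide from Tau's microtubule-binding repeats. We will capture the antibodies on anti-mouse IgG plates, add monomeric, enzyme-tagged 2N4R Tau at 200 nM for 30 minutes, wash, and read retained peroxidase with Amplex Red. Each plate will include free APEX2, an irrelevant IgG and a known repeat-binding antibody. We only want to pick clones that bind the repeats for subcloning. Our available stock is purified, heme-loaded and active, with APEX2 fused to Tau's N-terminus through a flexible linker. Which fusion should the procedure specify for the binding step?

My first concern with a tagged antigen is whether the tag covers the epitope. In 2N4R Tau the repeats span roughly residues 244–368, so an N-terminal APEX2 is separated from them by a flexible linker and more than 240 largely disordered residues. Tau's ends do fold back transiently in solution, but those loose contacts are unlikely to exclude an antibody. Moving the enzyme to the C-terminus would put it closer to the repeats in sequence and require a new preparation for no evident gain.

Could the fusion select the wrong antibodies? The immunogen was a repeat peptide, so there is little reason to expect clones against APEX2, the linker or distant parts of Tau. Free APEX2 checks for enzyme sticking, and irrelevant IgG shows how much Tau adheres to the capture surface. Full-length Tau also usefully favours clones that recognise their sequence within the protein.

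At 200 nM, even moderate-affinity antibodies should be substantially occupied within 30 minutes. Monomeric antigen can dissociate from weak binders during washing, and supernatants differ in IgG content, so I wouldn't read brightness as an affinity ranking. But the task is only to pick binders, and losing the fastest-dissociating ones costs little.

That leaves the readout. The stock is already heme-loaded and active, and washing removes medium components before the Amplex Red goes in. The known repeat-binding antibody tests capture, repeat accessibility and detection together on every plate, so a general failure would not be mistaken for several hundred negative clones. Any effect of the tag on aggregation or microtubule assembly has little bearing on a short incubation with monomer.

Specify the existing fusion, with APEX2 joined to the N-terminus of 2N4R Tau through the flexible linker, and use the binding step and controls as described. I am confident it suits picking repeat-binding clones for subcloning.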